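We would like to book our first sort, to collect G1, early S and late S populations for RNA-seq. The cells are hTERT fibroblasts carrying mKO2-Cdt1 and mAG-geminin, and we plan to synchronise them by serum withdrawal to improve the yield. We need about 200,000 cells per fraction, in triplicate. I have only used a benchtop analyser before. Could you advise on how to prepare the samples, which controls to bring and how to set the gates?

I would sort from growing cultures and add a DNA stain. Serum withdrawal and refeeding change many transcripts independently of cycle phase, and the reporters alone cannot separate late S from G2, as both are green. Early and late S may each be only 5 to 10% of cells, so allow about 10 million per replicate, harvested at 50 to 70% confluence from three independent cultures. If yield is low, add flasks or use a low-input library kit, for which 50,000 cells is ample.

Stain with Hoechst 33342 at about 5 µg/ml for 30 to 45 minutes at 37°C. Trypsinise, quench and resuspend at about 5 million per ml in calcium-free PBS with 1% BSA, 1 mM EDTA and the same Hoechst concentration. Filter through a 35 to 40 µm mesh and keep on ice.

Bring unstained parental fibroblasts, parental cells with Hoechst, and reporter cells without it. Single-reporter lines are ideal for compensation, but ask the operator about using your red-only and green-only populations otherwise. When booking, request a 100 µm nozzle and 488 nm, 561 nm and UV lasers (violet may suffice).

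Gate on scatter, then singlets, then live cells using a far-red viability dye. For G1, take red-only cells with 2N DNA, leaving out the very brightest, which are often quiescent. Early S is the double-positive population with DNA just above 2N. Late S is green with DNA between roughly 3N and the lower edge of the 4N peak. Leave gaps between gates, and expect a little G2 contamination.

Collect into chilled, BSA-coated tubes containing buffer, then spin and lyse promptly. Sorting directly into TRIzol LS also works, provided you keep three volumes per volume of sorted liquid.

Book a short pilot first to measure yields and RNA quality. Give that culture 10 µM EdU for 30 minutes before harvest and stain some of each sorted fraction: both S fractions should be mostly positive and G1 nearly negative.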